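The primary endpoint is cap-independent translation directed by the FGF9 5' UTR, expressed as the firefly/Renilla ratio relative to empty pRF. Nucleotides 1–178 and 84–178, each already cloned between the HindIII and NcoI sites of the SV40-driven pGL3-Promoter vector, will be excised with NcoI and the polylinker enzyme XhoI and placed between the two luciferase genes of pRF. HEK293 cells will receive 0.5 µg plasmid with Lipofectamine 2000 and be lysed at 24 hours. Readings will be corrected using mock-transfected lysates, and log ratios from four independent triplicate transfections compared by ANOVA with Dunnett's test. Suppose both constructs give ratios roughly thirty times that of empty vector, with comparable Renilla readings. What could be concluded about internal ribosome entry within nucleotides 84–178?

The first thing to trace is what your digest releases. In pGL3-Promoter, XhoI lies in the polylinker upstream of the SV40 promoter, whereas HindIII and NcoI lie downstream. Each XhoI–NcoI fragment therefore carries the roughly 200 bp SV40 promoter along with the FGF9 sequence, placing it directly ahead of firefly in pRF.

That promoter will make capped, monocistronic firefly mRNA in HEK293 cells. Because empty pRF gives very little firefly, this could easily produce a thirtyfold increase, and it explains why both inserts behave alike. Renilla still comes from the upstream promoter, so comparable readings offer no protection. A cryptic promoter or splice site within FGF9 could also mimic internal entry, but neither is needed to explain this result.

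You could conclude nothing about internal ribosome entry within nucleotides 84–178, since the likeliest source of the signal is the transferred SV40 promoter. Reclone the UTR segments alone, by PCR with suitable ends, and sequence the whole intercistronic region. If activity persists, check that it disappears when pRF's upstream promoter and enhancer are deleted and that Renilla siRNA lowers both luciferases equally, then confirm it by transfecting capped bicistronic RNA.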